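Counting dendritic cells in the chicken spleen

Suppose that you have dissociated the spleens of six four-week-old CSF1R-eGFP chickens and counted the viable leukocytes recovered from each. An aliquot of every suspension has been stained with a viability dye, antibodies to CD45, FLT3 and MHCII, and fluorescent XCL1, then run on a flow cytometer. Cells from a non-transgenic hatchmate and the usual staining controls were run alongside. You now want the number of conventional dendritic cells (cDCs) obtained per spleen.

Identify cDCs by FLT3 and XCR1, and leave eGFP out of the definition. Because cDCs express CSF1R, selecting green cells seems a natural beginning. The transgene, however, is an imperfect guide to the protein. About a fifth of splenic cDCs show little or no eGFP, although they carry as much surface CSF1R as the others. An eGFP gate discards them. A gate on bright cells discards still more, since even green cDCs are dimmer than FLT3-negative macrophages.

1. Draw a broad leukocyte scatter gate and select singlets.
2. Exclude cells that took up the viability dye. XCL1, the ligand used to detect XCR1, also sticks to dead cells that lack the receptor.
3. Select CD45-positive cells.
4. Display all of these, regardless of eGFP, as FLT3 against XCL1 binding. Place the XCR1 boundary with a fluorescence-minus-one control and the FLT3 boundary at the lower edge of the distinct bright cluster. The FLT3-high XCR1-positive cells are the total cDCs. Accepting weaker FLT3 staining on its own would admit macrophage-like and other cells.
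5. Calculate cDC number as (step 4 events ÷ live singlet events) × viable cells recovered from that spleen.
6. If desired, divide the cDCs by eGFP, taking the boundary from the hatchmate. Both fractions belong in the total.

In a sound analysis, nearly all FLT3-high cells bind XCL1, and the final gate contains an eGFP-negative or low minority. If that minority is absent, look for an inherited eGFP gate or acquisition threshold. Both fractions should be MHCII-high, although FLT3-low macrophage-like cells can be too. With a larger panel, confirm that both lack MRC1L-B, CD3 and Bu-1.

The figure of one fifth rests on limited evidence from young birds of one line, so measure it in each bird instead of using it as a correction. Other dendritic cell types may lie below the FLT3-high gate, and other tissues or infected birds require fresh validation.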